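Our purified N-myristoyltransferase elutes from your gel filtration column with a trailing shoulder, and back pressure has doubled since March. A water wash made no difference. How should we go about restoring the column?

The likeliest cause is precipitated protein or lipid on the inlet filter and top of the bed, which water will not remove. I would clean it with sodium hydroxide, assuming it is an agarose or dextran based column. Check the manual first, because silica columns will not tolerate this.

Before cleaning, run the system with the column replaced by a union. If pressure remains high, change the inline filter or blocked tubing. Also look for a gap above the bed, since compression can cause both symptoms.

Disconnect the detector and, if permitted, reverse the flow. At about a quarter of the normal rate, staying below the pressure limit, run one column volume of water, one of 0.5 M sodium hydroxide, two of water, and at least two of buffer, until the pH returns to normal.

If pressure stays high, replace the top filter where the design allows. For stubborn protein, leave 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl on the column overnight, then repeat the hydroxide wash. For lipid, try 30% isopropanol slowly, with water before and after. Close any small gap by lowering the adapter.

Then inject 1% acetone at about 0.5% of the column volume and compare plate count and asymmetry with the specification. Persistent tailing or a cracked bed means repacking or replacement.

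If acetone and a protein standard run symmetrically but your enzyme still trails, the shoulder comes from the sample. Run those fractions on a gel. Smaller bands suggest proteolysis, to which the N-terminal region of NMT is prone, so add inhibitors and work cold. Intact enzyme suggests interaction with the resin, so try 300 mM NaCl.

Spinning each sample at 15,000 g for ten minutes just before loading will help prevent a recurrence.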